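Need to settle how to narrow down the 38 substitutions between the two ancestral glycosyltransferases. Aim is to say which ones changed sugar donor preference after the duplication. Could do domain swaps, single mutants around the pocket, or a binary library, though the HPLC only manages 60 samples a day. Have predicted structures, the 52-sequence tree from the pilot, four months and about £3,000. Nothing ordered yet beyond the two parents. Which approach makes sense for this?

I'd swap groups of substitutions chosen from the structures, then resolve the winning group with single mutants. Domain swaps are coarse, pocket mutants alone can miss interactions, and a full binary library is far beyond your HPLC.

1. Spend two weeks confirming that the parents differ, and find conditions giving under about 15% conversion. Put both donors in one reaction if the products separate, so each injection measures preference regardless of enzyme concentration.
2. Meanwhile, add all usable homologues, including transcriptomes and early-branching members of both clades, and reconstruct again. With 52 sequences, later convergent gains can look like one change on your branch and still switch preference when tested. Update the list, and the parents if needed, before ordering mutants.
3. Divide the substitutions into about four groups: donor contacts, second shell and two distant sets. Prioritise sites conserved within each paralogue clade but different between them.
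4. Order each group swapped in both directions. Eight genes should cost roughly £1,000 and take a day to assay in triplicate.
5. In month three, revert each site in the smallest construct that switches preference, allowing about £600. If no group suffices, pair the pocket group with each of the others first.
6. Make all combinations of the best three or four sites, at most 16 proteins, and measure kcat/Km with each donor for the key ones. Check the minimal set in ancestors carrying the plausible alternative residues.

That leaves about £1,400 for donors, purification, repeats and any revised parents. A binary library becomes worthwhile if the effect stays spread across six to eight sites, screened with UDP-Glo and hydrolysis controls if your donors are UDP sugars.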